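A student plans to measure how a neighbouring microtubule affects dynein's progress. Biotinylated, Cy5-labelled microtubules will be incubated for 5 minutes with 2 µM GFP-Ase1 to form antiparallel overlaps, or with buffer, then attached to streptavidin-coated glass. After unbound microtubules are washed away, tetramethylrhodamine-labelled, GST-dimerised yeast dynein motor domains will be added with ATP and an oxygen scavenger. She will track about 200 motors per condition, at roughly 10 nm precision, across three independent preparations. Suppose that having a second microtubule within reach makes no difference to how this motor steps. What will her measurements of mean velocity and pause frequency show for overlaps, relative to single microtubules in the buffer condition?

The overlaps differ from the controls in two ways: they have a second microtubule, and they have been loaded with Ase1. Ase1 binds the outer protofilament surface at a site overlapping dynein's footprint, so the question is how much remains during imaging.

At 2 µM, Ase1 is well above the roughly nanomolar to tens-of-nanomolar concentrations that suffice for bundling, and is probably comparable to the tubulin concentration. Five minutes should load the lattice heavily. Washing removes free Ase1 and some from single microtubules, but molecules in overlaps are held at both ends and readily rebind, so they persist far longer. The survival of the overlaps itself shows that Ase1 remains.

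A microtubule has about 1,600 tubulin dimers per micrometre, or 125 per protofilament. Even 10% occupancy along a motor's path puts an obstacle roughly every 80 nm. At roughly 100 nm/s, dynein would meet about one per second, so a delay of only 0.3 seconds each would cut mean velocity by about a quarter. Yeast dynein can sidestep, Ase1 can diffuse away, and motors on outward-facing protofilaments may meet little of it. These effects soften the obstruction, but crowded Ase1 in overlaps is much less mobile, and 200 tracks at 10 nm precision should reveal even modest slowing.

The likeliest result is therefore lower mean velocity and more frequent pauses in overlaps, even though the second microtubule has no effect itself. The size depends on the retained Ase1 density and cannot be predicted closely. To separate the causes, she should use much less Ase1, measure its GFP intensity along each track, and compare overlaps with single microtubules carrying a matched density per microtubule. Overlaps formed without a lattice-binding crosslinker would provide a further check.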